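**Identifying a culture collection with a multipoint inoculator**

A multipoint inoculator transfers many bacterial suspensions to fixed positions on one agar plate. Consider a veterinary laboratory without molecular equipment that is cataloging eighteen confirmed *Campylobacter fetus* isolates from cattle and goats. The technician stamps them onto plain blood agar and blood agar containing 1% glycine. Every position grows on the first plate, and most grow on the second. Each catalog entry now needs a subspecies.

A spot, like a streak, shows only that an organism tolerates the concentration beneath it. Tolerance in subsp. *venerealis* extends as far as 1.1%, so naming every positive spot subsp. *fetus* risks filing venereal strains under the wrong name.

Stamp the array onto a graded set instead, such as 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine (w/v of finished medium). Use standardized suspensions and duplicate plates, and incubate microaerobically at 36–37°C for about three days. For each position, note the highest level giving definite growth.

Assign subsp. *fetus* only when that level exceeds 1.1% and both H2S and selenite tests are positive. An endpoint of 1.1% or less indicates biovar intermedius when both are positive, and classical *venerealis* when both are negative. Other patterns require repetition or referral.

The threshold rests on limited evidence, and pins deliver a different inoculum from loops. Reserve positions for genotyped examples of all three types, checking that each grows on plain agar and only *fetus* grows beyond 1.1%. Catalog the names as presumptive, and have suspected *venerealis* confirmed genetically.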